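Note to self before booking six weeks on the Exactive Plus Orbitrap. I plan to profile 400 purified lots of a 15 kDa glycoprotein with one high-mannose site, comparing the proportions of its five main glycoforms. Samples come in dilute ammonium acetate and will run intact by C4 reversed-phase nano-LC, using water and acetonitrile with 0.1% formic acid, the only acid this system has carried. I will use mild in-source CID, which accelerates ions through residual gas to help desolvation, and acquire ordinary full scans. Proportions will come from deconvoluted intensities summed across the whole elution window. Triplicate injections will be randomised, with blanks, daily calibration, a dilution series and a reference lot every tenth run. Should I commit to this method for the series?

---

The quantity at stake is the relative abundance of five glycoforms across lots, so a damaging fault would have to move signal between forms or distort some lots more than others.

In-source CID is the first candidate. Loss of one mannose removes 162 Da and produces an exact mimic of the next smaller glycoform. However, as a matter of general mass spectrometry knowledge, neutral high-mannose glycans on a multiply protonated intact protein usually tolerate mild desolvation energies. The collision energy is spread over a large molecule, and no fragile sialic acids are involved. Nothing stated suggests harsher conditions, and the setting will be common to every lot.

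Adducts could also split or overlap the signals, particularly if gentle activation failed to remove them. Trifluoroacetate would be the usual persistent offender, but this system has carried only formic acid. Ammonium acetate is volatile and largely washes through before the protein elutes. There is therefore no evident source for a serious adduct problem.

Partial separation of glycoforms on C4 would bias a spectrum taken at the peak apex, but summing the whole elution window removes that concern. Unequal ionisation should be modest, because the forms share one polypeptide and differ only by neutral sugars. Any remaining response bias should be similar between lots, which preserves the comparison even if the values are not exact molar fractions. A spacing of 162 Da at 15 kDa is easily resolved, and measuring composition requires no precursor isolation.

That leaves loading, carryover and drift. The dilution series will show whether proportions depend on load, the blanks will reveal carryover, and randomisation with a recurring reference covers gradual changes in the source or column. As for time, 1,200 sample injections plus controls come to roughly 1,400 runs, which occupy about 29 days at half an hour per cycle. Six weeks accommodates that pace with room for maintenance.

None of these objections survives strongly enough to justify a change. Confidence in the method for this comparison is high, and the decision is to book the instrument and run the series as written.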